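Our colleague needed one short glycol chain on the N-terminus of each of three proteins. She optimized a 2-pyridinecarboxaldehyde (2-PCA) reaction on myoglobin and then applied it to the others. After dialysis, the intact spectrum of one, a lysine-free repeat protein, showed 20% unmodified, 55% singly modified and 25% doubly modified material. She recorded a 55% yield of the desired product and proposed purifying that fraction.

A protein with one N-terminus and no lysines has kept two labels through dialysis. Some other site therefore forms a persistent adduct, and the singly modified fraction may carry it too, especially if the terminal label detaches faster. Purifying by label count would not resolve this. She should digest that fraction and map it by tandem mass spectrometry, or change reagent.

Myoglobin could not predict this, because selectivity and stability belong to each protein–reagent pair. How common such adducts are is unknown. A 2-PCA was a sensible start, but all three proteins need a screen of different 2-PCAs, a triazolecarbaldehyde and an oxazoline, which can also modify lysines.

She should use 50 µM protein and 100 equivalents in pH 7.5 phosphate at 37 °C for 23 hours, comparing spectra before and after a 24-hour dialysis at 4 °C. She should then track the conjugates under dialysis for up to a week at storage and working temperatures. For each protein, the winner leaves the most correctly placed single label when it is needed.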